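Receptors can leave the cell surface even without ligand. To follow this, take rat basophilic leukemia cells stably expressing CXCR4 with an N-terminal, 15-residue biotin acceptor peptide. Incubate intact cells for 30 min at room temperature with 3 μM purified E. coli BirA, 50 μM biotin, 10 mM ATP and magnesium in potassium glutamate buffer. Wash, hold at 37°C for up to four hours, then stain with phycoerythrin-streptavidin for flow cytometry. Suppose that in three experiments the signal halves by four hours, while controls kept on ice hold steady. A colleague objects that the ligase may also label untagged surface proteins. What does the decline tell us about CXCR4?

The decline shows that CXCR4 leaves the surface without added ligand, with about half of the initially labelled receptor no longer exposed after four hours. This is the expected result of constitutive internalization.

For the colleague's objection to change that reading, untagged proteins would have to supply a substantial share of the fluorescence. BirA is far too selective for that. It holds its reactive biotin intermediate tightly and transfers it to one lysine in a recognized substrate. In E. coli it modifies just one protein, and the acceptor peptide was selected to mimic that substrate. The ligases that label neighbouring proteins indiscriminately are mutants that release the intermediate. Mammalian cells do have naturally biotinylated carboxylases, but these sit in the cytosol and mitochondria, where neither the added enzyme nor phycoerythrin-streptavidin can reach them in intact cells. The signal can therefore be attributed to tagged CXCR4.

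The rest of the design makes the loss easy to read. Biotin is attached covalently, and the steady signal on ice fits a process that requires active membrane traffic. Streptavidin is added only after the incubation, so it cannot have driven uptake by crosslinking receptors. Newly made receptors arrive unlabelled, while labelled ones that recycle are counted again. The roughly four-hour halving time thus describes net removal of the original surface population, which can proceed even while total surface CXCR4 stays constant.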